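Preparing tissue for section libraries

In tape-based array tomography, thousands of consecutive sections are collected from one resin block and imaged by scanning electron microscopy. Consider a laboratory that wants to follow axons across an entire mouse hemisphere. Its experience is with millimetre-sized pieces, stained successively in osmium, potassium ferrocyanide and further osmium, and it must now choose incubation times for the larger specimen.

Lengthening every bath by thickness squared is unsafe. Ferrocyanide can extract osmium from the outermost tissue first, and greatly prolonged treatment at room temperature can fragment the specimen. Keeping the bath brief risks uneven staining, however, and no time limit is agreed.

Adopt a validated hemisphere protocol in its entirety. One combines long rinses with 48–72 hours of ferrocyanide at 4 °C; retain the cooling and any subsequent osmium. Where no protocol applies, vary only this bath's duration, compare superficial and deep electron micrographs, and choose the briefest treatment adequate for both.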